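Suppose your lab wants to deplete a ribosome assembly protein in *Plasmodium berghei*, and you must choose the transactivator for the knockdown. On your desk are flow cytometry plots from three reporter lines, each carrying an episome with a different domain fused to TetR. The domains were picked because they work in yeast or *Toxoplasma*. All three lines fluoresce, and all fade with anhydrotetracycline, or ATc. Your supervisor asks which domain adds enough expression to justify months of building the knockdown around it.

You cannot choose from those plots. In this parasite, TetR with no domain at all can turn on the reporter, and ATc turns that off too. You might spend those months on a domain that adds nothing. Repeating the measurement will not warn you, and success in another species only earns a place on the shortlist.

So the first step, and the one that matters most, is to make a TetR-only line. Integrate it and each candidate as single copies, with the same locus, promoters and reporter, because episome numbers differ between parasites. Do not substitute a scrambled domain, which may itself be active.

Second, add wild type for autofluorescence, a fusion line without operators to test operator dependence, and a constitutive reporter for scale.

Third, check that the TetR proteins are similarly expressed.

Fourth, measure every line with and without ATc at one stage, say schizonts gated on DNA content.

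Fifth, take the untreated means and calculate (fusion − wild type) / (TetR-only − wild type). A value of one means that the domain adds nothing detectable. If the denominator is almost zero, use fusion minus TetR-only. That could happen, since this baseline is known from a single reporter design and its mechanism is unknown. Either way, require a significant excess over TetR-only across independent experiments.

Sixth, report ATc repression separately, because it tells you how well the switch closes.

Now you can choose. Favour a fusion that clearly exceeds TetR-only and still represses well, but remember that your gene needs adequate expression, and beating the baseline does not guarantee that. In the finished knockdown, confirm normal growth without ATc and loss of the protein with it, and check any late outgrowth for lost regulation. Finally, validate each life stage you intend to study. Repression works in blood and cultured liver stages, but do not expect feeding ATc to mosquitoes to control oocysts or sporozoites.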